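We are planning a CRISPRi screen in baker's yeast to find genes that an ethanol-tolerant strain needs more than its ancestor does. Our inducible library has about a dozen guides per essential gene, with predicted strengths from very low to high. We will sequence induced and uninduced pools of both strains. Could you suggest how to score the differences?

Score every gene twice, by the area between the strains' curves and by their fitted difference at zero guide strength, and keep hits from either. In Mycobacterium tuberculosis, area can miss highly sensitive genes that grow more sensitive in a mutant and lack a dose response. The benefit may or may not extend to yeast, so try it with a raw-data check.

At matched generations, fit induced versus uninduced log2 fold change to f(s) = B/(1 + exp(−H(s − M))) for each gene and strain, using a Bayesian fit. Strength s spans 0 to 1, and B, H and M are plateau, steepness and midpoint. Include flat, severely depleted genes, let M go negative, and don't pin f(0) to zero, as very weak guides can still repress. Call genes whose 95% posterior interval excludes zero for area or for f_tolerant(0) − f_ancestor(0).

Where only the latter calls a gene, look for several raw weak guides with consistently bigger strain gaps than similarly depleted guides from uncalled genes. That argues against a fitting artefact. Then build your follow-up around the pooled candidates, recording how each was found.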